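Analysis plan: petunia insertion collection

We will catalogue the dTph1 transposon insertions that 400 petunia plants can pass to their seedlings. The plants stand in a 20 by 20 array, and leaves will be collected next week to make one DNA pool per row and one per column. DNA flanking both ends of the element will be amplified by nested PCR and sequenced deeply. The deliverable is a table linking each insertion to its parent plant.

We will call an insertion when its reads, summed over either or both ends, exceed background in exactly one row and one column. The two pools will use leaves from opposite sides of each plant, so somatic events should reach only one. Background will come from unrelated pools. We will require neither both junctions nor a typical read count, because junctions amplify so unequally that real insertions can look faint or one-ended even at high depth. Each insertion behaves similarly across pools, which makes replication the better test. Seedling genotyping will check inheritance.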